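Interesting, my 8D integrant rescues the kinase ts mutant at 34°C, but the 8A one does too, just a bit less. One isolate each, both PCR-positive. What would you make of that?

My best bet is that the rescue is largely independent of charge at those sites. Assuming these are the kinase's sites on a substrate, a phosphomimetic bypass predicts that 8D rescues and 8A doesn't. The small difference could be real, but with one isolate each it could easily be clonal variation.

If the native gene is still present, the likeliest cause is dosage, because extra substrate can prop up a weakened kinase. Integrating plasmids also often go in as tandem copies, which a junction PCR won't reveal, so 8D might simply have more. Next, 34°C may be so close to the threshold that a small change, even the selectable marker, allows growth. Less likely, an isolate carries a suppressor or has reverted. If you replaced the native gene, dosage is less likely, and both substitutions may be disrupting the same thing, such as an inhibitory interaction normally relieved by phosphorylation.

The quickest test is to integrate the wild-type gene and the empty vector in the same way. Spot three or four independent isolates of each construct in fivefold dilutions at 25, 32, 34, 35 and 37°C, alongside the ts parent and a strain with normal kinase. Sequence the integrants across all eight sites too, since recombination with the native gene can drop mutations, and compare protein levels by western blot.

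If the wild-type copy rescues equally well, it's dosage, so move to single-copy replacements at the native locus. If the empty vector rescues, it's the marker or a marginal temperature, so use matched controls and go warmer. If only your original isolates grow, suspect suppressors and backcross or discard them. If both mutants beat wild type at equal protein levels, loss of an inhibitory function becomes the interesting possibility.

Should 8D consistently grow where 8A and wild type fail, you have a good case for bypass. I'd then test it against a kinase deletion or degron, since ts alleles often retain some activity.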